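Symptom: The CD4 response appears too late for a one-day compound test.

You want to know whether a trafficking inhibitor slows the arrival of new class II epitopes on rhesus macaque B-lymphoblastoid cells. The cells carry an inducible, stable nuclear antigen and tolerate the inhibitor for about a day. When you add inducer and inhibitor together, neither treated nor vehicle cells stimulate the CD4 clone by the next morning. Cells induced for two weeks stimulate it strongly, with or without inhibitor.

Likely cause: Freshly induced cells have not built up the protein pool on which class II slowly draws. Expect a lag of a day or two and a week or more to plateau. Fully induced cells have the pool, but their existing surface complexes mask new arrivals.

Remedy: Clear the fully induced cells with acid and watch recognition return. Despite its reputation for acid resistance, class II recognition can be removed by a 20-minute cold exposure.

1. Wash the cells with PBS, then suspend them gently in 0.131 M citric acid with 0.066 M Na2HPO4 at pH 3.1. Leave them on ice for the full 20 minutes.
2. Flood with complete medium to neutralise, and wash several times.
3. Set aside a time-zero aliquot for immediate fixation. Return the remainder to culture with inducer, plus inhibitor or vehicle. Prepare unstripped partners for both conditions.
4. Harvest at intervals over the first day. Follow the vehicle cultures for several more days to establish their full recovery.
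5. Fix every harvest for 10 minutes in 1% paraformaldehyde, quench for 10 minutes in 0.2 M glycine, and wash. Live targets would keep adding epitopes during the readout.
6. Begin with 100,000 targets and 2,000 T cells per well and assay interferon-gamma at 18 hours. Titrate peptide to make sure the clone is below its ceiling.
7. Subtract the response to antigen-negative cells from every reading. Divide each stripped value by its unstripped partner, then compare the inhibitor and vehicle curves.

Check first: Support for this treatment comes from a few epitopes in human lines, and the viability evidence is preliminary. Pilot it on your macaque cells. Count live cells after stripping and reculture, confirm that peptide-pulsed stripped cells activate the clone, and adjust the exposure if the time-zero ratio is not near zero. Also confirm that vehicle cells recover measurably within your one-day window.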